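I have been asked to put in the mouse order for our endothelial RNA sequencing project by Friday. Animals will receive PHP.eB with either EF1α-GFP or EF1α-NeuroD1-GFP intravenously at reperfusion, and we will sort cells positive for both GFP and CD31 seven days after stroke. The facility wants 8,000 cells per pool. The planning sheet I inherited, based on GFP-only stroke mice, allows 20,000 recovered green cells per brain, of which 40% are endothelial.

Ordinarily I would apply the sheet to both arms and order one mouse per pool, but that assumes NeuroD1 has no effect on which cells turn green. This capsid enters through vessels, and the cargo can change them just as the stroke does. With NeuroD1, I should provisionally expect only about one green cell in a hundred to be endothelial by day 7.

Mice per pool equals cells required ÷ (green cells recovered per mouse × target fraction). Even if total recovery holds, I get 8,000 ÷ (20,000 × 0.01), or 40 mice.

That fraction rests on little evidence, so Friday's order should cover a pilot. I will give stroke mice the real NeuroD1 construct at our planned dose and timing, include injured and healthy GFP controls, and measure each vector's yield and endothelial fraction by cytometry.

If green endothelium is that scarce, I will propose sorting on CD31 regardless of GFP in both arms. Dark cells may still contain the cargo, so I will check them for NeuroD1 RNA and vector genomes.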